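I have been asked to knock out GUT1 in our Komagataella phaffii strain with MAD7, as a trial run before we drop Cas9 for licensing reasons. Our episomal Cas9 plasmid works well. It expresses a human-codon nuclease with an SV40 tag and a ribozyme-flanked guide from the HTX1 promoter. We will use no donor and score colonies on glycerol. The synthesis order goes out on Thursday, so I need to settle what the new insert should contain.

Swapping only the nuclease and guide would probably give me almost no mutants, because the SV40 localization signal that suits Cas9 usually serves MAD7 poorly in this yeast. I will replace it with the signal from K. phaffii Set7, fused in frame at the C terminus. The codons belong to the same decision, since human-optimized versions carrying Set7 can differ severalfold. I will copy a sequence validated with Set7 exactly and forbid vendor reoptimization. The evidence is narrow, so I will check my pairing by scoring about fifty random colonies on glycerol.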